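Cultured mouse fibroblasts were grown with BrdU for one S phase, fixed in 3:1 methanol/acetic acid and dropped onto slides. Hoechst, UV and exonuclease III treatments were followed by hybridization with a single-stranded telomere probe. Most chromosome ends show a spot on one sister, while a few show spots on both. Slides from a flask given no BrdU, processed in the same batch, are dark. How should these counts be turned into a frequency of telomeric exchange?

Replication gives each sister one parental strand. Digestion removes the new strands, leaving the probe's target on one sister per end. An exchange within the telomere divides that target between sisters, producing two spots.

This inference fails if DNA is exposed independently of BrdU, as can happen in tissue squashed in 45% acetic acid, where 13% acetic acid/4% formaldehyde is the remedy. Here the unlabeled slides are dark, so the premise holds and the fixation can stay. Score as usual: detectable exchange frequency = ends with both sisters labeled ÷ all scorable ends.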